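When does a preparation actually stop changing? I've been reading about the polymerase Dpo4, which stays active when a finished DNA reaction is cooled for cleanup. Leftover primers pair at the lower temperature, and it builds them into unwanted duplexes unless it is removed first.

Then there is sole semen, which loses motility during a few undiluted minutes, probably because stray urine sets the sperm off prematurely. Collecting directly into storage solution helps. In each case, a supposedly idle stretch of the protocol alters the material.

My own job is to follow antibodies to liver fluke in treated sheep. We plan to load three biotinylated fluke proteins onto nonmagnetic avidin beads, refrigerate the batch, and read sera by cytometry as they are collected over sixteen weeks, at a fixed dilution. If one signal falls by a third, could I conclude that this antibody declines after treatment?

My idle stretch is those sixteen weeks. The fluke proteins wait as the sperm do, and cooling may no more halt their changes than it halts Dpo4, though I can't assume a shared mechanism. On magnetic Luminex beads, refrigerated antigens can gain or lose signal over weeks, biotinylated ones especially, probably through instability. I should suspect mine too. The fall might belong to the reagent, even with the other two signals steady.

Neither removal nor dilution would protect an attached antigen. Luminex beads, however, take one freeze-thaw in normal storage buffer, so I'll try freezing single-use aliquots at −80°C immediately after loading and blocking. Since my beads and proteins differ, I'll require overlapping titrations from thawed and refrigerated sets at 24 hours, and otherwise couple small fresh batches. I'll believe a decline only if freshly thawed control serum holds steady against that same antigen throughout.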